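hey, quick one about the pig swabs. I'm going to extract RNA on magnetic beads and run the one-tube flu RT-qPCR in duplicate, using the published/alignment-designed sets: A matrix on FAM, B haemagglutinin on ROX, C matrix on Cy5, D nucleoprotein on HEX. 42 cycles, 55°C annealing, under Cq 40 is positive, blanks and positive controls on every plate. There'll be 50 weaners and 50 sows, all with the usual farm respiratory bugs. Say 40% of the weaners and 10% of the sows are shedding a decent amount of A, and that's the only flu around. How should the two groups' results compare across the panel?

The main thing that could muddy your comparison is one set picking up another flu type or a farm bug. That would need both primers and the probe to bind the same unintended template well enough to amplify and report it. The four influenza types are very divergent, even in their matrix genes, and your sets were chosen for type-specific sequence. PRRSV, Mycoplasma and the usual bacteria are less similar still. Annealing at 55°C tolerates the odd mismatch, but nowhere near that many, so I wouldn't expect cross-reaction.

Strong FAM signal can also bleed into HEX, which would make your A-positive pigs look weakly D-positive, mostly among the weaners. On an instrument calibrated for these dyes, the residue should stay below a sensible threshold. An A-only positive control will confirm that, since bleed-through would show as a shallow HEX curve tracking the FAM one. Competition for reagents doesn't matter here because there is no second flu target to suppress.

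You should see about 20 of 50 weaners and 5 of 50 sows positive on FAM, a roughly fourfold difference, with agreeing duplicates and Cq values comfortably below 40. The positive weaners needn't have lower Cq values than the positive sows, as that depends on how much each animal sheds. B on ROX, C on Cy5 and D on HEX should be negative in both groups. An isolated late signal in one well would merit a repeat, but the groups should differ only in influenza A.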